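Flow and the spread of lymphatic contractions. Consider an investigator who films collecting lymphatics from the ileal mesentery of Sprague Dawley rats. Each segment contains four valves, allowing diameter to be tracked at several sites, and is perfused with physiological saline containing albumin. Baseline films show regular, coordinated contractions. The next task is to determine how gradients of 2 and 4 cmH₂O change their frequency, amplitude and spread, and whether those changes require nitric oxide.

Applied to this preparation as it stands, the gradients will usually change neither frequency nor amplitude. Such a result does not imply endothelial damage. Flow is given by Q = ΔP/(pipette resistance + vessel resistance), and wall shear by 32μQ/(πD³), with viscosity μ and internal diameter D. Long segments and narrow pipettes both reduce shear, probably below the level needed for much nitric oxide (NO) release.

The essential measure is to divide the work between two preparations. Mapping requires long segments, and these receive 1 mM L-arginine in the 0.5% albumin saline that fills the tubing, pipettes and lumen. Most then show marked inhibition of frequency and amplitude, which should be reported as an enhanced response. Native NO dependence is examined in two-valve segments, most of which respond without any supplement.

Both are cannulated on resistance-matched pipettes with tips near 100 µm outer diameter, equilibrated for 45–60 minutes at 3 cmH₂O and 37°C, and superfused with albumin-free saline during recording. Inlet and outlet pressures are held at 3/3, 4/2 and 5/1 cmH₂O for two minutes each, keeping their mean constant. After a return to 3/3, amplitude must reach at least 75% of baseline within ten minutes.

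The unsupplemented short segments are then bathed in 100 µM L-NAME for 20–30 minutes and tested again. Supplemented vessels are unsuitable for this step. Arginine competes with L-NAME and often preserves the inhibition, which can be mistaken for an NO-independent mechanism. A 1 mM dose of blocker is no remedy, since it progressively depresses contractions on its own.

An unresponsive vessel is checked with 1–10 µM acetylcholine, which should reduce frequency by about 30% in the absence of L-NAME. If it does, and a short segment responds to flow, inadequate shear is the likely explanation.

These recommendations have a narrow experimental basis, and the role of shear has not been measured directly. A pilot should establish whether wider pipettes or steeper gradients make arginine unnecessary. Mouse vessels and the more flow-sensitive thoracic duct may behave differently.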